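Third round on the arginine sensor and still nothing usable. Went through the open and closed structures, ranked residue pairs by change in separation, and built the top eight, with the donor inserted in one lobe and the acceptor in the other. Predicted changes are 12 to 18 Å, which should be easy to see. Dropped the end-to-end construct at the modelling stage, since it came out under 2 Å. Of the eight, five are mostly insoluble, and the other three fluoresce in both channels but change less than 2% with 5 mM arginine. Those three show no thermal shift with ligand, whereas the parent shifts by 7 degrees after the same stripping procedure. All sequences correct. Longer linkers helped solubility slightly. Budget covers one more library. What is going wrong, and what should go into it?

The insertions are most likely breaking the binding protein. Five insoluble constructs and three with no thermal shift point to lost folding or binding, and the fluorescent proteins can glow regardless.

I would spend the library on the end-to-end design you dropped. It leaves the binding domain intact, and the 2 Å prediction ignores orientation. Tightly tethered fluorophores can change FRET by rotating without moving apart. A response is not guaranteed, but several periplasmic binding proteins give useful sensors with both termini on one lobe.

1. Build the plain terminal fusion first, and confirm binding by thermal shift or calorimetry before committing the budget. Carry on if it binds, even without a FRET change.
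2. Cross ordinary and circularly permuted donors and acceptors, such as cp173 Venus, to sample orientation. Five of each gives 25 pairs. Build them all, since the best pairing is hard to predict.
3. Keep linkers short and trim any disordered tails, since tight junctions transmit movement better. On the best pairs, vary each linker independently over three, five and seven residues, going shorter if the trend favours it.
4. If there is room, give a quarter of the library to single insertions in a tolerant surface loop, away from the hinge and pocket, with the other fluorophore at a terminus.

Screen a few hundred clones with and without 5 mM arginine, looking for donor and acceptor peaks that move in opposite directions, whether FRET rises or falls. Lysates contain arginine that can saturate the sensor and hide hits, so wash the proteins on nickel resin in plates, using your stripping procedure if they tolerate it.

Retest anything above 5% with a full titration, including lysine and ornithine, since fusion can alter selectivity. If nothing responds, use the parent with a single cysteine near the cleft and an environment-sensitive dye, provided in vitro measurements will do.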